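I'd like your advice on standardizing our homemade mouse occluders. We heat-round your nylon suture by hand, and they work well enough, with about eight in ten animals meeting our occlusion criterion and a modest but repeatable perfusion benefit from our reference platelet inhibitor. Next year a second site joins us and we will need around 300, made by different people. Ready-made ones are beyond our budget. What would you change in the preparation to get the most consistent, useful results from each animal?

For consistency, I'd switch from heat-rounded tips to silicone-coated ones, made in one batch for both sites. A smooth cylinder seals the MCA origin more reliably than a bulb, perforates less often and costs very little.

Cut 7-0 nylon into 20 mm lengths and coat the last 2 mm with silicone elastomer or dental impression silicone. Aim for 0.21 to 0.23 mm diameter for mice of 23 to 28 g. Curing the tips in a simple mold or fixed-bore tubing removes much of the variation between makers. Keep the coating short, since longer tips block additional branches.

Cure fully, measure every tip under a microscope, and reject any that are lumpy or over 0.01 mm off target. Mark 9 and 10 mm from the tip, but let the flow drop determine final depth. Make about 400 to allow for rejects and single use.

If controls regain most of their flow unaided, your inhibitor has little room to help. In that case, also pilot collagen coating, which activates platelets and may leave a lasting flow deficit. Dip heat-blunted 6-0 nylon repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry, aiming for about 5 µg each by batch weighing. Skip this if controls already show a reproducible deficit.

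Before switching, compare old and new in roughly ten mice each, including reflow and mortality, then confirm your reference inhibitor's effect at both sites. Tip material can change endothelial injury and thrombosis, so that benefit may shift. Avoid heparin and poly-L-lysine for the same reason. If the effect disappears, keep heat-rounding, using a fixed-temperature jig and the same inspection.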